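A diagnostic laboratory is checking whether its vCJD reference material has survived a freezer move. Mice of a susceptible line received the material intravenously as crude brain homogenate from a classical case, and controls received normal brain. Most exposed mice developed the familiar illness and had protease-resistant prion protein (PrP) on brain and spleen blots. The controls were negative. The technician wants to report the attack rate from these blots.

Brain and spleen blots can miss infection after intravenous vCJD blood products, especially plasma.

**1. What escapes detection?**
Some mice, even healthy aged survivors, have deposits visible only by spinal cord immunohistochemistry. Others have transmissible neurological disease without detectable abnormal PrP.

**2. Does that concern apply here?**
No. These mice received crude brain homogenate from a classical case, for which standard brain testing suffices.

**3. What should the technician report?**
She should divide blot-positive mice by exposed mice tested and report that attack rate with its confidence interval, as planned.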